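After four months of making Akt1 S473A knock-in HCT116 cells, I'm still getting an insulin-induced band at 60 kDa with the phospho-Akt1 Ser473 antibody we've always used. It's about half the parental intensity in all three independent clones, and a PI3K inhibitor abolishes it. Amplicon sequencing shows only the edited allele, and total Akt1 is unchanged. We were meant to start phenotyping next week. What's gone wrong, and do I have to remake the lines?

Your lines are very probably fine. Most Ser473 antibodies also recognise Akt2 Ser474 and Akt3 Ser472, which run at about 60 kDa and are also PI3K dependent. In HCT116, the remaining band is most likely Akt2.

To confirm this week:

1. Serum starve parental cells and clones overnight, then give 100 nM insulin for 10 minutes.
2. Immunoprecipitate Akt1 and Akt2 separately with isoform-specific antibodies.
3. Blot with your usual phospho-antibody, using a conformation-specific secondary to avoid heavy chain. The clones should show signal in the Akt2 pull-down only.

If Akt1 is positive, check pull-down specificity and sequence the cDNA for a missed allele. Otherwise, start phenotyping as planned. Akt2 may mask mild phenotypes, so include an Akt2 knockdown in both parental and edited cells.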